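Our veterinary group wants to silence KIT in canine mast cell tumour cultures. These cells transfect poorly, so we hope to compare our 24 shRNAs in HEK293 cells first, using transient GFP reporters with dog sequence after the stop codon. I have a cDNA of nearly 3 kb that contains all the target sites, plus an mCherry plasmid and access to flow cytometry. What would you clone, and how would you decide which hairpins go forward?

The natural first move is to put the entire cDNA behind GFP so that all 24 hairpins face an identical target. Unfortunately, a reporter that long can underreport silencing, and hairpins binding far downstream of GFP tend to be marked down more. You could lose useful candidates that would work well on the dog's own transcript. Make a set of reporters with about 400–650 bp each, and judge every hairpin on the one holding its site.

Start with a map of the binding sites. Draw windows of that size over the unaltered canine sequence, ignoring untargeted stretches. Arrange them so that sites fall near the GFP end without losing their few dozen flanking bases, and let adjacent windows have a site in common where feasible. Clone the windows individually into one backbone, in the sense direction, straight after the GFP stop codon.

Next, transfect each hairpin together with its window's reporter and mCherry. Inserts can change how brightly GFP is expressed, so repeat both the empty-vector and non-targeting controls for every window.

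Collect flow data after 48 hours. The index for either colour is the percentage of cells that are positive multiplied by their geometric mean intensity. Percentage knockdown equals 100 × [1 − (G/G₀)/(R/R₀)], with G and R the green and red indices, and G₀ and R₀ their empty-vector counterparts for that window. Good candidates exceed about 75% while leaving R/R₀ close to one.

Then look for leftover position effects by plotting knockdown against distance from GFP and comparing hairpins tested in two windows. Where far sites look weak or windows differ, assay those sites again nearer the junction. Candidates separated by less than the variation between windows are tied.

Experience with this approach is limited, and the best window size for dog KIT is unknown. Since isolated windows may also fold differently, spend your difficult canine transfections on confirming that the finalists reduce native KIT RNA.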